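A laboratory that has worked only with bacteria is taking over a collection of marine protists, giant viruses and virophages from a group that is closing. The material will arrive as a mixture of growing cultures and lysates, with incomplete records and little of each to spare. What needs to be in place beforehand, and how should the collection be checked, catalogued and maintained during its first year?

Get the hosts growing reliably and secure backups before characterising anything, because the viruses cannot be renewed without them. If possible, send someone to train with the departing group, photograph their labels and notebooks, and arrange two separate shipments.

Before arrival, settle transfer agreements, permits and biosafety approval. You will need cooled incubators at the donor's temperatures (often 18 to 22 °C), lighting for algae, a phase contrast microscope, counting chambers, qPCR and liquid nitrogen storage. Obtain their media recipes, seawater and food bacteria, and practise on a purchased strain. Use detergent-free vessels, and separate host and virus work, with dedicated pipettes.

- In the first week, inspect every culture, split it into two independently handled lines in the donor's medium and keep the original. Transfer heterotrophs every one to two weeks initially, at about 1:10. Avoid antibiotics, since many depend on their bacteria. Keep liquid lysates dark at 4 °C, and test infectivity after freezing on a small aliquot first.
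- Give each item a permanent identifier, recording its original label, source, host, medium, passage history, location and what remains unverified.
- Within three months, identify hosts by 18S sequencing and screen all material for the expected viruses by PCR. Hosts can carry integrated virophages, so a positive need not mean contamination. Try cryopreserving hosts in 5 to 10 percent DMSO, cooling at about 1 °C per minute, and keep them growing until a test thaw succeeds.
- By six months, amplify each virus, oldest and scarcest first, using no more than a tenth of the material per attempt and an uninfected control. Titre giant viruses by endpoint dilution. Virophages need both host and helper virus, and are followed by qPCR. Avoid routine 0.2 µm filtration, which removes many giant viruses.
- By year end, establish master and working stocks, sequence key isolates and retitre to set renewal intervals.

Mavirus-like virophages of Cafeteria may not survive freezing as free particles, and their refrigerated life is uncertain, so renew them early and archive them inside cells. Ask for existing carrier clones, or let the virophage integrate, without giant virus, into a host lacking inducible virophages, then clone and freeze qPCR-positive cells. Recover it by infecting thawed cells with the helper CroV, usually followed by one low-dose amplification. Test that whole recovery before relying on it, and renew refrigerated CroV every few months.

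Deposit irreplaceable material with a culture collection or second laboratory early, especially hosts that will not survive freezing.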